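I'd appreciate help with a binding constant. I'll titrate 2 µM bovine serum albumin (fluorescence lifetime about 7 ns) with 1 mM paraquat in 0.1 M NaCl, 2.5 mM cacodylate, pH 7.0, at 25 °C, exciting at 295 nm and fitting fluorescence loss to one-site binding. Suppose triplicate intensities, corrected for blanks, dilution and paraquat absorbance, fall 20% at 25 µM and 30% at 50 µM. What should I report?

I first want to know whether this loss of fluorescence requires binding, because paraquat is a good electron acceptor and can quench tryptophan on collision. With a diffusion-limited rate of roughly 10¹⁰ per molar per second and a 7 ns lifetime, 50 µM would quench only about 0.35%. The observed 30% is around a hundred times larger, so collisions cannot explain it, and electrostatic attraction in 0.1 M salt is unlikely to close that gap.

Paraquat also absorbs at 295 nm, which could imitate quenching. However, the intensities are already corrected for that, and at these concentrations the absorbance should be modest enough for the correction to work. Association with the protein is the reasonable reading.

For the fit, I set the fractional loss equal to Qmax × L/(Kd + L). Losses of 0.20 at 25 µM and 0.30 at 50 µM give a Kd of 50 µM and a Qmax of 0.60. Incomplete quenching is sensible because bovine albumin has two tryptophans that need not respond equally. At most about 1 µM paraquat is bound, so allowing for depletion only moves Kd to about 48 µM.

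My remaining concern is that two concentrations fix two parameters exactly and reach only half saturation. Shifting each loss by one percentage point in opposite directions moves Kd between roughly 30 and 85 µM. That limits the precision but leaves the order of magnitude intact.

I would report an apparent Kd of about 50 µM, equivalent to a Ka of about 2 × 10⁴ M⁻¹, with a fitted maximum quench of about 60%, at 25 °C and pH 7.0 in the stated buffer. I would describe one-site binding as the assumed model and take the uncertainty from the full titration, extending it as far as the absorbance correction remains reliable.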